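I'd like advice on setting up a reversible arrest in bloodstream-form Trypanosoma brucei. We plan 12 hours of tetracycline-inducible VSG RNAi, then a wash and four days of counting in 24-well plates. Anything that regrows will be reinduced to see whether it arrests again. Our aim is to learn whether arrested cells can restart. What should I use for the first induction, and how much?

People usually fear that regrowth will come from RNAi escape mutants, but your reinduction checks for that. I'd think instead about how thoroughly the switch gets released. Whenever a response needs very little of something, an ample dose can leave enough after rinsing to hold it on.

For you, lingering inducer could keep VSG depleted, so that cells able to restart never get the chance and you judge the arrest final. That's unconfirmed, but worth designing against.

Go with doxycycline, beginning around 300 pg/ml. Surprisingly for so potent an inducer, that amount both arrests completely and washes away well enough for recovery. With tetracycline you'd need roughly 2 ng/ml, and the limited evidence suggests less consistent results. Your clone may differ, so test 0.03 to 3 ng/ml, plus none, in tetracycline-free serum. Take the lowest dose that matches 1 µg/ml tetracycline on every occasion, and wash it out with 20 ml of medium.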